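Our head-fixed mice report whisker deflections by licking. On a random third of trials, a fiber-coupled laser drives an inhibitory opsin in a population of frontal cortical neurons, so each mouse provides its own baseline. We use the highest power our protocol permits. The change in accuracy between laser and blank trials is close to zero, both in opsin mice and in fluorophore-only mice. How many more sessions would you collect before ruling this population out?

Spend those sessions on lower laser powers. Interleaving trials makes your estimate precise, but only for the power delivered. In a circuit with feedback, a mild perturbation may alter behavior even though a strong one does not, so your ceiling cannot stand in for everything beneath it.

Randomly mix blank trials with trials at 1, 5, 20 and 100 percent of your present power. Measure output at the fiber tip, keep the pulse pattern fixed, and illuminate only the task period in question. Give the fluorophore-only mice the identical schedule, because responses to light itself can vary with power.

For every mouse and power, compute laser accuracy minus blank accuracy. Then subtract the control group's mean change from the opsin group's, giving a confidence interval with mice as the replicates. Adjust for the four comparisons and test whether group interacts with power. Check that licking remains intact, and confirm any effective power in a new cohort.

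Support for this concern comes from very few fly cell types, so your population may prove dispensable. Say so only if effects are negligible throughout and recordings verify inhibition.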